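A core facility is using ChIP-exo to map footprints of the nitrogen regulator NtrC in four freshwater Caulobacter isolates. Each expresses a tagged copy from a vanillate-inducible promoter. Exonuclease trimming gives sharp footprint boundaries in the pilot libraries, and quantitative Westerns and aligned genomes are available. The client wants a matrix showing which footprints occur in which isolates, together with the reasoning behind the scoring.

The usual approach scores one protein-matched condition per isolate, but this equalizes only the sum of two differently binding forms.

Let total protein be P and its phosphorylated fraction be q. In a simplified, low-occupancy model, signal at a site is proportional to P[aq + b(1 − q)], where a and b describe how well each form binds there. Trimming sharpens footprints without removing this dependence.

Because q can vary about fivefold, sites with a > b may vanish in weakly phosphorylated isolates, and those with b > a in strongly phosphorylated ones. Footprint counts therefore cannot rank activity.

Raising P can lift weak signals but also background. Hence, run every isolate in replicate at low and fourfold higher vanillate, confirming increased protein. Measure q at both doses as Phos-tag shifted/total signal. Using uniform thresholds, score presence at either dose, and retain each dose's matrix. Interpret individual enrichments against q, separating promoters from other locations.

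Whether induction recovers sites favored by low phosphorylation is untested, and laboratories' findings are mixed. Check doubtful absences using a kinase-deficient derivative of the most phosphorylated isolate.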